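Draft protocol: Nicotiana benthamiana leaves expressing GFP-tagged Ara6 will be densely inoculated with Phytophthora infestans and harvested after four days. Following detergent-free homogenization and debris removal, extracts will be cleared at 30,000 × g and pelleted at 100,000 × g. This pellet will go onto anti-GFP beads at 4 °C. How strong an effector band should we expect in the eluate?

Comments: Loaded vesicles are rare, but dense inoculation already addresses that.

The draft, however, discards material unexamined. Cleanup undercounts a target whenever it removes things by a property the target shares. Rinsing roots strips off clumped bacteria, so excellent colonizers can score poorly. Here clearing removes larger membrane compartments, so expect a faint or missing band, easily misread as no association.

In these leaves, effectors co-purify with Ara6 chiefly from the 30,000 × g pellet, probably because they occupy larger endosomes. The size of the advantage is unknown. Amend as follows.

1. Keep the 30,000 × g pellet as the primary fraction.
2. Resuspend both pellets without detergent and capture them separately.
3. Compare eluates from equal tissue, as total effector and effector per captured bait.
4. Choose from those eluates, since both crude pellets can contain bait and effector.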